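A newborn yeast cell swells for a while before committing to division. Geneticists use the volume gained to find mutants that commit early. But gain depends on growth rate as well as time, so a slow grower with perfectly normal timing looks as though it has lost a brake.

Now take a gel of lentil protein. Calcium thickens the starting mixture and traps air, and heating enlarges the bubbles. The gel squashes easily, probably because of those holes, and we blame its protein network. Both measurements answer to something beyond the property we read from them.

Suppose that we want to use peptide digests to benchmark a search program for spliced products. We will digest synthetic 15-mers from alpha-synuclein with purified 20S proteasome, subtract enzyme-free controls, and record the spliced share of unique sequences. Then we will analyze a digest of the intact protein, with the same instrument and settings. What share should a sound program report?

Notice that benchmark and sample are built differently, so a score sensitive to construction will separate them even when the software is faultless. Where the yeast had growth rate and the gel had holes, we have ends. About half of products retaining a synthetic end are spliced, probably because one cut supplies their fragments abundantly. Among internal products it is roughly 13%. A protein is nearly all interior, so expect around a tenth, despite its vast number of pairings. Demand the peptides' figure and you could reject a good program.

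So split the benchmark into terminal and internal products, and compare the protein with the internal class, ideally from longer peptides. Clean the benchmark as well. Synthesis impurities, once digested, can imitate splicing unseen by enzyme-free controls. Find the faulty precursors in undigested material, strike out products sharing their junctions, and confirm reference splices using independently synthesized substrate.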